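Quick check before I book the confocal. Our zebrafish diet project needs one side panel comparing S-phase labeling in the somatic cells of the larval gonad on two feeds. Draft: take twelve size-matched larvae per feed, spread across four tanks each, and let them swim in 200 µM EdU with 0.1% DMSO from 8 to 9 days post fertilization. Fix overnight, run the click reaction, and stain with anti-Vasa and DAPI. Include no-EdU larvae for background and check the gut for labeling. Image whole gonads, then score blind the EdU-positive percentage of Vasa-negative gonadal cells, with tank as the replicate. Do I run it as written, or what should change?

The EdU first has to get from the water into the gonad. Larvae of this age are small and actively swallowing, and a full day at 200 µM gives reasonable opportunity for uptake. Both groups receive the same modest DMSO dose. The gut cannot prove equal delivery to the gonad, but it will expose a failed incubation or click reaction, which is what you need it for.

Next, cells copying their DNA incorporate the label and pass it to their daughters. Your percentage therefore describes cells that went through S phase during that day, along with their offspring. That is a sound basis for comparing feeds. It would lose sensitivity if nearly every cell became labeled, but there is no particular reason to expect that of the early somatic gonad. Prolonged EdU exposure can slow division, although cells affected after incorporating it still count as positive.

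Once the larvae are fixed, the label is part of the DNA and will not leave in the washes. Running the click reaction before antibody staining is a normal order, and the no-EdU larvae show how much fluorescence is background.

At the microscope, Vasa locates the germ cells, and DAPI shows the somatic nuclei wrapped around them. Brightly labeled gut lies nearby, but confocal sections let you separate the organs, and blind scoring keeps borderline calls from favoring a feed. Imaging whole gonads avoids choosing an unrepresentative slice. Finally, size matching means you are comparing similarly grown larvae, and treating tanks as replicates correctly gives four per feed. That could miss a subtle difference, but is proportionate for a side panel.

Run it as written and book the confocal. I am fairly confident this design will give you a fair comparison of somatic EdU labeling between the two feeds over that day.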